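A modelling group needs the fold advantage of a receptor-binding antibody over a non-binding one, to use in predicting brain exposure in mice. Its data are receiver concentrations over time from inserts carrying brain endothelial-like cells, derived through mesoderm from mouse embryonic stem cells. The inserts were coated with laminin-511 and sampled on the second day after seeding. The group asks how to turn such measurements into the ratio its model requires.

Receiver accumulation gives Papp = (dQ/dt)/(A × C₀), with area A and donor concentration C₀. Filter and cells act in series, so 1/Pe = 1/Papp − 1/Pblank.

Within the monolayer, routes act in parallel. Let T be receptor-mediated permeability and L be background passage, including leakage between cells. The binder gives T + L and the size-matched control gives L, making their ratio 1 + T/L. A large L therefore drives the ratio towards one, however good the antibody. Filter correction does not remove L.

Leak falls as junctions tighten. Many human models peak within two days, but these mouse cells need about seven, so the existing data probably understate the advantage.

To minimize L, repeat on 80 µg/mL collagen IV plus 20 µg/mL fibronectin, which roughly doubles resistance relative to laminin-511. Feed daily with 10 µM retinoic acid present. Measure transport when (resistance − blank) × area plateaus at 300 Ω·cm² or above, around days 5–10. That window is established for only one line, so confirm it locally and validate the resulting prediction in vivo.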